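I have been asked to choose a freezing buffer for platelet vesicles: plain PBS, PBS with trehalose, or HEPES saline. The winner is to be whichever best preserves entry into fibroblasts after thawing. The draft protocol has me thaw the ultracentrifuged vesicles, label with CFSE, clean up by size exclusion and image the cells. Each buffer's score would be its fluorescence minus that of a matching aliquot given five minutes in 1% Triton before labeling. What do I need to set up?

My fluorescence will come from whatever binds CFSE, elutes from the column and stays with the fibroblasts. The score assumes that Triton removes all of that. For ultracentrifuged 231-Br tumor vesicles, brief Triton before labeling leaves puncta with no clear decline in signal, even when dye and medium controls are low. Vesicles might outlast the detergent, or the dye might be marking protein aggregates. I can't tell in advance whether platelet material will follow suit, but if so, a good buffer could score near zero.

So the ranking waits on a pilot. For each buffer, I'll split a thawed vial into mock and Triton halves and process them identically. I'll compare the eluates by particle counting, fluorescence and electron microscopy, then image equal volumes on replicate wells beside buffer, dye-only and processed vehicle controls.

If signal lingers, I'll try more Triton per particle for longer and recheck, without counting on success. I'll use the proposed score only if every Triton sample reaches dye-only. Failing that, I'll tabulate cell-associated CFSE-labeled material and hold off naming a winner for vesicle entry.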